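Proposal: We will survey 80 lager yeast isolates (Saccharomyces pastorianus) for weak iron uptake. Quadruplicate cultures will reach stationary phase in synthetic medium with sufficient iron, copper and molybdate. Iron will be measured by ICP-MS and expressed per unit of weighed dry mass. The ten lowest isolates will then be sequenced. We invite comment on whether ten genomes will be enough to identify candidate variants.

Review: Flocculation often spoils biomass estimates in brewing strains, but weighing the cells avoids that difficulty.

The number of genomes matters less than their selection, which rests on a trait under feedback control. Compensation can make defective and healthy individuals look alike on such a trait. Your ten isolates might merely store less iron, while those with poor uptake go unsequenced.

In S. cerevisiae, impaired high-affinity uptake can leave iron and other essential metals unaltered yet elevate molybdenum. This finding is unexplained and narrowly based, and iron or copper is reduced in other circumstances. Whether it extends to lager yeast needs checking.

Please defer the sequencing number. First test whether iron limitation and copper limitation raise Mo in a reference lager strain, with an S. cerevisiae FET3 deletion for comparison. If so, profile the full set of elements and nominate isolates with Mo above a robust Z near 3.5, or Fe or Cu below −3.5. Treat elevated Mo as suspected iron deficiency, possibly secondary to copper, and consider mitochondrial dysfunction where K and Mn are also low. Sequence the nominees whose growth suffers under iron chelation and recovers with added iron or copper.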